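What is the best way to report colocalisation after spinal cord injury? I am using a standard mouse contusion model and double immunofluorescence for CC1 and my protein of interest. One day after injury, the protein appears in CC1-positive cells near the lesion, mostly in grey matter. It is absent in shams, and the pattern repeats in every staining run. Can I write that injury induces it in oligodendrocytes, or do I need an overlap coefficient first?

Your double-positive cells lie mostly in grey matter near a day-old lesion, which is just where neurons can start staining for CC1. A neuronal protein would then overlap with CC1 reproducibly, and no coefficient would expose the mistake. Neither would your shams, because their neurons have not undergone the change.

You need independent evidence of identity. Add a nuclear lineage marker such as SOX10, and reserve the word oligodendrocyte for grey matter cells positive for both it and CC1. Also combine NeuN with your existing pair, and count how often CC1 cells are neurons in each group at the same cord level. Check cell size and look for large, pale nuclei, as injured neurons may show little NeuN. Finally, redo the per-animal comparison within each confirmed cell type.

The supporting evidence is modest and gives no frequency, so real oligodendrocyte induction remains possible. You can examine that separately in white matter, where CC1 still works. For now, say the grey matter cells are unidentified and could be neurons. Even "consistent with oligodendrocytes" goes too far.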